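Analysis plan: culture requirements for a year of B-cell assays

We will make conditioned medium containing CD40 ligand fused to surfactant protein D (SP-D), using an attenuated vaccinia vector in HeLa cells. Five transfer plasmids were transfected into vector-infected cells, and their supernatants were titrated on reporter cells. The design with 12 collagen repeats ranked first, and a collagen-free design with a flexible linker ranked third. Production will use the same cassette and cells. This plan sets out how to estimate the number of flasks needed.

A flask count calculated from the screen could be far too low and rest on the wrong construct. Collagen-containing SP-D fusions can lead after transfection yet be poorly expressed from the viral genome, even with identical cassettes and cells.

1. We will build both the leader and the collagen-free linker design as viruses, in parallel.
2. Sequence-verified, titred stocks will be compared in independent HeLa infections at matched multiplicity and harvest time. Replication will be checked against empty vector.
3. Activity will be the dilution factor giving a fixed, unsaturated signal. Saved screening supernatants will share the plates, so that ratios between designs can be compared across settings.
4. A reducing immunoblot against a shared epitope will distinguish low yield from poor function.
5. We will select the recombinant with the highest reproducible activity per volume.

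Flasks needed will equal total assay volume divided by the product of that recombinant's working dilution factor and harvest volume per flask.

Evidence for reversal is limited to one fusion partner in Copenhagen vaccinia, so no correction factor will be applied to screening values.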